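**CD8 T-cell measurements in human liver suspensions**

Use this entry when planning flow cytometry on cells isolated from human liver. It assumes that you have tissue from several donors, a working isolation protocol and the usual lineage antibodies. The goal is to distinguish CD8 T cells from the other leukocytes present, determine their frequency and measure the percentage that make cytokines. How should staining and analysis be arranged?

Most people would begin with a blood panel that puts CD14 in a dump channel to remove monocytes. In liver, this also removes genuine CD8 T cells that carry CD14 and are strong cytokine producers. Fresh enzymatic digests typically lose just under a tenth of their CD8 T cells this way, and some donors lose close to half.

1. **Reserve a channel for CD14 alone.** This is the essential step. Once its signal is mixed with other markers, the loss cannot be reliably corrected, and donor variation means it need not cancel across samples.
2. **Leave HLA-DR, CD36, TLR2 and TLR4 out of the dump.** The same T cells are enriched for them, so substituting one recreates the problem.
3. **Block Fc receptors.** This limits nonspecific antibody binding.
4. **Gate live, lymphocyte-sized, strict singlets.** Real T cell–monocyte doublets must still be removed. The CD14-positive T cells that pass strict gating are of normal size and appear as single cells on imaging.
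5. **Select CD45+CD3+CD8+ cells lacking CD4, CD19 and CD56.** This defines the population without reference to CD14.
6. **Display CD14 against a fluorescence-minus-one control.** The control shows where background ends. Do not reject the staining because CD14 RNA is absent, since CD8 T cells can acquire the protein from myeloid cells in culture.
7. **Check a few routine preparations.** Findings vary between labs, so compare CD8 frequency and the cytokine-positive percentage in the same files with and without CD14-positive events. The cells can be scarce in frozen, mechanically dissociated liver, including that from young children. The reason is unsettled, so run the check on such material too.
8. **Report the inclusive total.** Single CD8 T cells that stain for CD14 belong to the population you set out to measure, so enter them in the count.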